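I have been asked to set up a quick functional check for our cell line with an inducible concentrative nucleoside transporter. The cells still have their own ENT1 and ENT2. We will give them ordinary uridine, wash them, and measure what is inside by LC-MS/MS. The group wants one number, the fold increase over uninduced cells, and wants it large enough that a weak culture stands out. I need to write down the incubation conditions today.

My instinct is to add dipyridamole, since blocking both ENTs should lower the background. But the mass spectrometer also sees the cells' own uridine, and blocking its exit may trap it. That explanation is untested, but the risk matters for a ratio. Dipyridamole can roughly double the induced signal while raising the control about fourfold, which would halve my fold increase.

So I will start with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and tends to keep controls low. Before committing, I will run no inhibitor, NBMPR and 5 µM dipyridamole side by side. Each gets induced and uninduced dishes with 10 µM uridine for 10 minutes, plus its own substrate-free blanks.

I will divide the induced rate by the uninduced rate and keep the condition with the widest ratio. A raised blank would point to retained uridine. I will inspect blanks without subtracting them, because subtraction leaves a small, unstable denominator.

This choice holds only for uridine in our cells. Dipyridamole can be best with gemcitabine, so a new substrate needs a new comparison.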